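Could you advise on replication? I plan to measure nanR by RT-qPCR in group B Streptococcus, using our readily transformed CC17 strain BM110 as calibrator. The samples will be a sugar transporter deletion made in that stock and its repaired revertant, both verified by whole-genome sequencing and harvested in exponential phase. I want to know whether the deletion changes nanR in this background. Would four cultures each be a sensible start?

Whenever a workhorse supplies the baseline, I ask whether its own equipment could be mistaken for a result. Hamster cells used as blanks for delivery to a human receptor, for instance, can give some real signal, probably through their own version of it.

BM110 does have a quirk. It lacks SagCOH1II, the restriction-modification system that hinders transformation and boosts nanR by methylation in roughly nine tenths of CC17 isolates, so it reads low beside them. But that gap requires a carrier somewhere in the comparison. Your strains are all BM110 or its descendants, and none has the system.

The parent is therefore the right calibrator. Start with four independent cultures of each, grow the three strains side by side on separate days, average the technical wells, and treat cultures as your replicates.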